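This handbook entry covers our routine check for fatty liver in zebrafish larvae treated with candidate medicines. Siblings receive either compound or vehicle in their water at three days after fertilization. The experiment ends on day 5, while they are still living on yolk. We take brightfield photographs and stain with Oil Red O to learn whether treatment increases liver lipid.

1. Keep the day 5 endpoint. A 48-hour fast is needed when scoring liver opacity after cholesterol feeding, because recently fed responders can look clear. These larvae have never eaten, so there is no meal to wait out.
2. Anesthetize and photograph both groups together at fixed settings, so that age and lighting match.
3. Euthanize, fix and stain them in parallel, because staining varies between batches.
4. Score coded samples against vehicle controls as usual, excluding the yolk because its lipid also stains.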